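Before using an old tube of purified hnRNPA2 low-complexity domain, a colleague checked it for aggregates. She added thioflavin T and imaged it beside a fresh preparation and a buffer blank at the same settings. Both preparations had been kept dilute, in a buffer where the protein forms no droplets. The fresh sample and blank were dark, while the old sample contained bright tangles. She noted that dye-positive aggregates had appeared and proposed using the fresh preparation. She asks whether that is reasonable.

Compare the old sample with the fresh one and the blank at matched settings, just as she did, and accept her reading. Brightness becomes unreliable when a sample contains condensates, which can glow with thioflavin T from the outset and look the same after fibrils form. Her protein formed no droplets and her fresh sample was dark, so the bright tangles are a real change. Her note claims only what the images show. She should set the old tube aside and carry on with the fresh preparation.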